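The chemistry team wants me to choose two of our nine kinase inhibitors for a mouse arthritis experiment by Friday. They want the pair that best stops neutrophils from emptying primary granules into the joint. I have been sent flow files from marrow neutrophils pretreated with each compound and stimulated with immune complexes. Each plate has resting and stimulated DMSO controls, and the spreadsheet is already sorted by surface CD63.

These compounds hit different kinases, and nobody measured anything in the supernatant. CD63 also reaches the surface on other vesicles, so about half the signal can survive a complete block of myeloperoxidase (MPO) release. That gap depends on the pathway, which means our best candidate could be sitting in the middle of the spreadsheet. The evidence for the gap is narrow, so I must measure it here and cannot apply a correction.

Before nominating anything, I'll pilot the MPO response and repeat the assay with resting and stimulated wells for every compound. Disrupted kinase signaling can lower resting CD63, which the shared DMSO baseline would credit as inhibition.

I'll chill and spin the plates, run an MPO ELISA on the supernatants, and stain the pellets for CD63 and viability. Toxic compounds are out, since dead cells leak MPO. For each readout, percent inhibition is 100 × (1 − compound rise/DMSO rise), each rise being stimulated minus its own resting value.

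Mean MPO inhibition across at least three independent experiments will decide the pair, with differences inside the noise counted as ties. I'll ask to move Friday's deadline.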